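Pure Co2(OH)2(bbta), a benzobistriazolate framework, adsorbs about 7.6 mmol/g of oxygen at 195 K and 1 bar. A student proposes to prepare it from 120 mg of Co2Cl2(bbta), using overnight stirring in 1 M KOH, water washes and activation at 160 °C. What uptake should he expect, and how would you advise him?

Model answer. He has chosen harsh conditions without comparing gentle ones, and overdriven steps often lose product to competing processes. Similarly, forcing light-reactive peptides to assemble more tightly can hinder their polymerisation, probably by misaligning them.

Here concentrated hydroxide can produce Co(OH)2, probably by drawing cobalt out of the framework. His uptake may therefore fall short, roughly by the impurity's mass fraction, and understate the material's capacity. Other laboratories' results vary, so no figure can be promised.

He should use a generous excess of weak base: three room-temperature soaks, each for 24 hours in 120 mL of fresh 1 M aqueous ammonia. After washing and activation, he should confirm chloride loss and separately check for Co(OH)2 by diffraction and CHN analysis before measuring uptake.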